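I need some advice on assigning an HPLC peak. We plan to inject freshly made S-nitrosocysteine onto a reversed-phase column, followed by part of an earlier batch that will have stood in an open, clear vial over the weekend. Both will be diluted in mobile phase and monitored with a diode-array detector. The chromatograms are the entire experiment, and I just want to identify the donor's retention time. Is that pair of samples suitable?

Yes, that pair suits your purpose. Decayed S-nitrosocysteine causes trouble when it is assumed to be harmless in a signaling assay. After two days in light and air, it almost eliminates receptor-stimulated [35S]GTPγS binding in rat brain sections. Your samples go only through a column and a detector, so that activity cannot influence the answer.

1. Inject mobile phase to identify background peaks.
2. Dilute the fresh donor, keep it cold and dark, and inject it promptly. Follow the signal near 335 nm and save the full spectra.
3. Run another blank to exclude carryover.
4. Inject the weekend sample at the same dilution and volume, using the same elution program.
5. Overlay the traces and find the peak that is strong in the fresh sample and lost on standing. Check that its spectrum shows the S-NO band, since other components can also change during storage.

Keep the weekend sample as your reference, and assign the donor's retention time to the disappearing peak with the matching spectrum.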